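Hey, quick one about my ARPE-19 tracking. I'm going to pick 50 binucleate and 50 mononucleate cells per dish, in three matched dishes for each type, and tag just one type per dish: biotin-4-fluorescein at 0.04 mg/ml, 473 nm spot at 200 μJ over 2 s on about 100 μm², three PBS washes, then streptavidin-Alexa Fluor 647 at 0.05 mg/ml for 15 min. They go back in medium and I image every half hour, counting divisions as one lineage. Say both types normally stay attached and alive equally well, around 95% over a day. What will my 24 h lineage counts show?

The count depends on whether tagged cells survive the procedure and remain recognisable for a day. Photobleaching fluorescein generates reactive species that attach biotin to the cell surface, and the same chemistry could injure membranes. Here, 200 μJ over 2 s is 100 μW, giving about 100 W/cm² and 200 J/cm² in the spot. That is a real bleaching dose, but it is brief, causes negligible heating in water, and acts mainly on dye outside the cell.

This kind of labelling suits adherent cultured cells because they tolerate washing, absorb little blue light and are large enough to contain the spot. Ordinary ARPE-19 cultures have all three properties. Heavy melanin or lipofuscin could make retinal pigment epithelium more light-sensitive, but these cells are normally essentially unpigmented. A spot roughly 11 μm across also covers only part of a spread cell. To produce a convincing difference between types, injury would have to remove several extra lineages per dish from one type in particular. Both receive the same small patch of exposure, and a second nucleus gives no obvious reason for greater sensitivity to it.

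Loss of the tag could also mimic cell loss. However, streptavidin binds biotin very tightly, and Alexa Fluor 647 remains fluorescent after internalisation. The signal will probably become punctate and be shared between daughters, but roughly one division in a day should leave it detectable. Half-hourly images also allow these slowly moving cells to be followed by position.

The counts should therefore show about 47 or 48 of the 50 lineages remaining per dish for both types, or roughly 142 of 150 per type, with chance differences of a few between dishes. Mononucleate cells may divide more often and yield more fluorescent cells, but counting daughters as one lineage removes that difference.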